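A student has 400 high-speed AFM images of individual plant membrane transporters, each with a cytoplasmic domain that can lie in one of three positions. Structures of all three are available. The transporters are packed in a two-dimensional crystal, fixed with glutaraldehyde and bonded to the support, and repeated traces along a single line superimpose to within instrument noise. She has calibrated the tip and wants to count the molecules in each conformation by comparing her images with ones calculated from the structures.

**1. When does comparison with static simulated images become misleading, and is this such a case?**

It becomes misleading when a molecule shifts or rocks between scan lines. The outline then comes out ragged, and a score that counts all pixels equally may favor a wrong conformation or an exaggerated tilt because it fits the edges. Knowing the tip does not prevent this. Here, however, the molecules are fixed in a bonded crystal, and repeated traces superimpose. Every line sees the same pose, so a static image is an appropriate model and her plan is sound.

**2. How should she carry out the assignment?**

She should level each image, set a common height baseline, and crop around each transporter, excluding its neighbors. Next she should render all three structures at her pixel size with the calibrated tip, covering the positions and orientations that the lattice allows. For each crop I and template T, she calculates the correlation over pixels:

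r = Σ(I − mean I)(T − mean T) / √[Σ(I − mean I)² × Σ(T − mean T)²].

She keeps the best score for each conformation, assigns the molecule to the highest of the three, and counts the assignments. Training a classifier on images with simulated motion between lines would spend a few GPU-days on a distortion that her sample does not have.

**3. What should she check before reporting the counts?**

She should run the same matching on simulated images with realistic noise, made from structural snapshots that were not used as templates. If two conformations are regularly confused, she should report them as one class. On the real images, she should confirm that the fitted tilts suit the crystal and that the winning templates reproduce the cytoplasmic domain. Finally, she should compare the proportions with any independent evidence for the same preparation.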